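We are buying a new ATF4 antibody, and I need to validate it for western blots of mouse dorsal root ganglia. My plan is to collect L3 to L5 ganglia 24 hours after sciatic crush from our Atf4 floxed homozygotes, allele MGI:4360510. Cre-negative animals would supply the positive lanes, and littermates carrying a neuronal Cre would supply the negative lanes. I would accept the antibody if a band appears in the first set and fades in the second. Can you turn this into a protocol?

Your positive lanes come from MGI:4360510 homozygotes, and those may contain no ATF4 to detect. In at least one colony, such mice lack detectable induction in ganglia after crush even without Cre, although p-c-Jun rises normally. A good antibody could give blank lanes in both groups, and you would reject it. Your positive control has to be a true wild type.

1. Choose about three wild-type littermates and three Cre-negative homozygotes. Heterozygous matings will provide both.

2. Crush one sciatic nerve in each mouse. At 24 hours, collect the injured and opposite ganglia separately.

3. Run equal amounts of protein from both genotypes on the same gel, with a loading control. Probe for the new antibody's signal and, if you can borrow one, run an established ATF4 antibody on a duplicate blot.

4. Probe for p-c-Jun to confirm that every crush worked. Ddit3 and Ppp1r15a transcripts cannot vouch for ATF4, because injured ganglia still induce them in the deficient mice.

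5. Read the wild-type lanes first. You need a clear, injury-induced band at the expected position. If it is missing despite raised p-c-Jun, troubleshoot the antibody and extraction before concluding anything about the homozygotes.

6. Read the homozygous lanes next. If the induced band is weak or absent, that fits the known defect and supports the antibody's specificity. Confirm the loss with the established antibody before adopting these mice as knockout controls. Sequencing the allele will not tell you how much protein remains.

7. If homozygotes instead match wild types, your colony may express ATF4 normally, or the band may be another protein. Test Cre-positive ganglia and see whether it fades.

Order the wild-type littermates into the first surgery, and accept the antibody when it shows an induced band in them that is lost in independently confirmed ATF4-deficient tissue.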